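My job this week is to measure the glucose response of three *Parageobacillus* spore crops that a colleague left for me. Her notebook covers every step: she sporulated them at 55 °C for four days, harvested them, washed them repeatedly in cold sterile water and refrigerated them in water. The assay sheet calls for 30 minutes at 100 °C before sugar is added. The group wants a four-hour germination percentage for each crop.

The usual approach is to heat-activate whatever stock arrives, and its flaw is that it ignores how the stock was cleaned. In *Parageobacillus* and *Geobacillus*, ethanol purification is itself an activation, and standard heating afterwards can leave hardly any spores responding to sugar. With an ethanol-cleaned crop, I would leave the heat out.

These crops have only been washed in water, though, and the record is complete. That problem cannot apply here. Heating will be their sole activation, and without it I'd expect them to stay dormant. I'll follow the sheet as written.

That means 100 °C for 30 minutes, cooling on ice, and incubation at 55 °C in buffer with and without 100 mM glucose. I'll examine 100–150 spores per sample under phase contrast at the start and after four hours, taking both grey and dark ones as germinated. Each crop gets its fraction p and a standard error of √[p(1−p)/n] for the n spores scored. I'll mark values under roughly 5% as below quantification and send the numbers round.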